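If neurons get pruned in a receptor's null mutant, a fly researcher assumes that another receptor helps. But I read that the classic Draper "null" retains some protein, which probably does the work, since disrupting the coding sequence consistently impairs pruning.

Plant biologists likewise assume that an inducible gene is idle until induced. Yet a gene for making the hormone auxin can leak enough to promote callus growth, raising the baseline and hiding its benefit. Both supposed zeros are really low doses.

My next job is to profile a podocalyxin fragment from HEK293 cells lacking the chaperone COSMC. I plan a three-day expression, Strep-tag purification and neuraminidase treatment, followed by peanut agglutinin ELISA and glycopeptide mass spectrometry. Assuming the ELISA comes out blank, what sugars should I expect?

Again the crucial gene is still there, so I could have a low dose of its activity. C1GALT1 synthase folding without COSMC, an untested possibility, would be my equivalent of leftover Draper or leaked auxin. By assuming pure Tn, I would miss extended glycans and exaggerate homogeneity.

The analogies can't give me an amount. What is known for COSMC knockouts is that Tn dominates, while minor core 1 can appear in spectra despite a blank ELISA. Other groups' findings vary, so I must look for myself. I'll search Hex1HexNAc1 (+365.1322 Da) together with HexNAc (+203.0794 Da), and inspect hits for m/z 366.140. If we need core 1 gone entirely, I'll knock out C1GALT1 and retest.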